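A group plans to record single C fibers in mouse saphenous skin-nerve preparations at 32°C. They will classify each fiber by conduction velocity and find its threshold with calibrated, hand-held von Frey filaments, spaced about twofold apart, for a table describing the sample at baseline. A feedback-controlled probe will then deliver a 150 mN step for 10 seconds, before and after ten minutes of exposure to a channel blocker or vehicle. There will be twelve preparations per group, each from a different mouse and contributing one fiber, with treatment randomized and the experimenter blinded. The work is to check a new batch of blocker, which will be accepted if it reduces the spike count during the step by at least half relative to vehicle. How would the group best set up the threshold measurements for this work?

The thresholds serve to describe which fibers were sampled, while acceptance of the blocker rests on spike counts during a separate, feedback-controlled stimulus. The effort spent on thresholds should be proportionate to that role, unless measuring them could disturb the main comparison.

Filaments spaced twofold apart give coarse values. A fiber that first responds at 8 mN may have a true threshold anywhere above the preceding 4 mN filament, and application by hand adds variation in angle and placement. Tip diameter also changes across the set, so force does not translate uniformly into pressure. These limits would matter if the group were seeking a small drug-induced shift in threshold. For a baseline table giving a median and range, they are acceptable, and none of them enters the spike count.

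Could the filaments alter the later response? Repeated strong probing can fatigue or sensitize C fibers, but an ascending series that stops at threshold is mild beside a ten-second step at 150 mN. It also precedes the baseline step in both groups. Randomization and blinding keep handling from tracking treatment, and the vehicle group accounts for rundown between steps. A fiber too insensitive to respond to the probe would be evident from its baseline recording, so finer thresholds are not needed to identify it. With one fiber per mouse, there is also no carryover of drug from an earlier recording.

Measuring thresholds with controlled force ramps would give more finely graded numbers. It would also add stimulation and time while a single unit has to be held, without making the decision about the batch any more reliable. Any doubt about that decision will come from variation in spike counts, particularly if inhibition lies near one half.

There is good reason for confidence in the method already proposed. The group should use its calibrated hand-held filaments, applying them briefly in ascending order to the most sensitive spot with pauses between applications, and record the lowest force that meets one fixed response criterion. Nothing more elaborate is needed.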